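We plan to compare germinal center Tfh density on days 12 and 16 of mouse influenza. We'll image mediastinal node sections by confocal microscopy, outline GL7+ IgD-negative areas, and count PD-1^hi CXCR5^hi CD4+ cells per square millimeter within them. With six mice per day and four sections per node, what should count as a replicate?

Before choosing replicates, I'd ask whether your markers mean the same thing at both times, since a shared phenotype can put the wrong cells into a total. In flow cytometry, this phenotype can appear before germinal centers do, on cells with only intermediate Bcl6. Labs disagree on that, so early suspensions need their Bcl6 levels and germinal center status checked.

That mistake requires the markers alone to decide identity. Every cell you count will lie inside a germinal center, which identifies it independently, so your counting can stand.

Use the mouse as the replicate. Divide its total cells by its total outlined area across the four sections, and compare the six values from each day.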